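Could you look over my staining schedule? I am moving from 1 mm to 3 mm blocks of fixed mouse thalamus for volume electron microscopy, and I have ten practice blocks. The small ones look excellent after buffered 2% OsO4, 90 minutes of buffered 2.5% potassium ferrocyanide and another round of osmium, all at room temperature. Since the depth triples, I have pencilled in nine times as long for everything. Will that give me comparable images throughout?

Scaling by depth squared is the standard move, but it describes osmium getting in, and ferrocyanide can also wash osmium out. Your surface may be losing stain while the middle is still waiting. The calculated 13.5 hours is therefore only a candidate, and falling back on 90 minutes could leave uneven contrast.

I would not impose a 12-hour cutoff either. Some labs see damage past that point, but 2 mm brain blocks can look excellent after 17–22 hours and another osmication. The difference is unexplained. Very prolonged soaking can destroy a block, although the onset is poorly documented.

First look for a validated protocol covering your blocks, and copy all of it, including temperatures, rinses and later osmium. The 48–72 hours used for mouse hemispheres, for instance, goes with 4 °C and long rinses. If nothing fits, do this:

1. Scale the initial osmium as planned, then halve one block to check that its centre has blackened.
2. Move five blocks into your ferrocyanide solution and withdraw them at 90 minutes and 6, 12, 18 and 24 hours. Hold every subsequent step constant.
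3. If you have X-ray access, immobilise one in a sealed vial of that solution and image it about every minute. Correct for illumination and bath absorption, then graph the depth profiles over time. Log height too, as 2% shrinkage on all axes mimics about 6% more metal.
4. Above all, examine the edge and core of every block by electron microscopy, since absorption cannot show whether membranes stand out. Bleached margins, halos around vessels or a friable surface suggest you went too long. Dull central membranes suggest you stopped early.
5. Use the earliest time that passes in both places.

Should none pass, expect compromises. Premixing osmium and ferrocyanide leaves a dense band, adding formamide swells tissue, and ferricyanide's contrast benefit still needs testing.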